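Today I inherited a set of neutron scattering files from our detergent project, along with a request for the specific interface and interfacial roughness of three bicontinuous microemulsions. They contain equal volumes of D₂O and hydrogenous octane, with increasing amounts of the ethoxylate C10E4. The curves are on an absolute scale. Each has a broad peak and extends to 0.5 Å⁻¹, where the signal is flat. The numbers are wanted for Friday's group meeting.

The surfactant is an ethoxylate, and that settles my choice of model. I would worry about bulky hydrogenous sugar headgroups, which probably form their own scattering level between oil and heavy water. Their extra high-q signal can make a fit return too little roughness and too much area. C10E4 has no such group, so one blurred step is a suitable description and I'll use ordinary Porod analysis.

First I'll fit each peak with the Teubner–Strey model to get the period d and correlation length ξ. I'll look at the transmissions and sample thicknesses too, since multiple scattering can broaden a peak and shorten ξ.

Next I'll determine the incoherent background from the flat end of each curve and subtract it. Fixing it keeps it from trading off against the roughness.

Then I'll fit I = Kq⁻⁴exp(−q²t²) well beyond the peak, where K is the amplitude and t the roughness. As my routine check of the fit, I'll plot q⁴exp(q²t²)I against q, expecting a clean plateau at K. For this surfactant family I anticipate t of around 4–5 Å.

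After that I need the invariant, Q = ∫q²I dq. I'll extend the data to zero q with the peak model and to high q with the fitted tail. All three samples must get the same treatment, because correcting Q for diffuseness shifts the area.

The specific interface follows from S/V = πφ(1−φ)K/Q, where φ is the oil fraction of oil plus water. With φ = 0.5, this is simply πK/(4Q). If q is in Å⁻¹, so is S/V, and multiplying by 10⁴ converts it to m²/cm³.

Finally, I'll shift the background within its uncertainty and refit to set the error bars. On Friday I'll present d, ξ, S/V and t as ordinary measured values. I see no reason to qualify them further or request more beam time.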